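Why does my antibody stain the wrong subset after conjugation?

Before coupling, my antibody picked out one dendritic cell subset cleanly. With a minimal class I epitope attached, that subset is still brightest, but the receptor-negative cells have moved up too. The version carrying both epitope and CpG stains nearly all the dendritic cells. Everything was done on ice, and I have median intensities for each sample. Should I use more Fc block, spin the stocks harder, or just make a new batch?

Patterns like yours arise when a conjugate has several parts that can grip a cell. Receptor-positive cells capture it through antibody and epitope together, so they are brightest. Negative cells capture it through the epitope, giving a smaller shift even on ice. Phosphorothioate CpG adds another grip that can swamp the difference. This resembles Fc binding or aggregation, but none of your three remedies would cure it.

To find out, first make isotype conjugates carrying similar amounts of each cargo. Run them beside your conjugates and the uncoupled antibody on both subsets. An ordinary isotype would falsely reassure you.

Next, titrate everything from about 0.3 to 120 nM and pick a dose short of saturation. Coupling can raise the saturating concentration nearly tenfold, and 30 nM is a sensible first try.

The decisive step is competition. Give separate tubes a 15-minute head start with unlabelled antibody at 100 µg/ml, free unbiotinylated epitope at 15 µM, or non-stimulatory phosphorothioate oligonucleotide at 5 µM. Include mixtures, since CpG binding may conceal peptide binding.

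From each subset's medians, work out the fraction blocked as (unblocked − blocked)/(unblocked − background). Don't expect the fractions to add up to one. Your epitope is implicated if free peptide strips most of the staining from the isotype-peptide conjugate but only some from the targeted one.

In that case, switch to a longer peptide or, better still, a genetic fusion of the whole antigen. You want complete receptor blockade and a matched isotype close to background. Coupling CpG to the new construct can undo the improvement.

Finally, compare uptake and T-cell priming in animals against the matched isotype, because the cleanest stain need not be the best immunogen.

This peptide behaviour is known from one epitope in one mouse system, and its binding partner is unidentified. Let your own competition tubes decide whether it explains your result.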